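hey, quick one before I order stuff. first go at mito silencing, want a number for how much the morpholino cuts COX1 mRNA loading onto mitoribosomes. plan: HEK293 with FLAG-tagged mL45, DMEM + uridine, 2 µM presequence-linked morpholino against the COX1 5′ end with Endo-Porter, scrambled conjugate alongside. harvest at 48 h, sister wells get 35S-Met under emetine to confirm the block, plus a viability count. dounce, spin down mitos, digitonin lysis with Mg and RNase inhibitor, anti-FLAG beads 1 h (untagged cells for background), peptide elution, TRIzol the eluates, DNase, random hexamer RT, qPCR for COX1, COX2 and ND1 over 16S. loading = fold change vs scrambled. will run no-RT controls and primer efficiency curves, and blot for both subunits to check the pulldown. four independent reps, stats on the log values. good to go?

Let's trace what the final number contains. The beads catch large subunits through mL45, and dividing by 16S corrects for how many we recover. That gives us COX1 mRNA per captured large subunit, which depends both on how much COX1 mRNA exists and on what fraction of it is loaded.

Over 48 hours, those two can move separately. A transcript that cannot be translated may be degraded or may accumulate. If the COX1 pool halved while the loaded fraction stayed the same, we would report a 50% loading defect that never happened. COX2 and ND1 would not reveal this, because the processed transcripts turn over separately, and the methionine labelling would fall either way. Since only eluates are extracted, nothing in the plan distinguishes these explanations.

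Could the morpholino interfere with detection? Some may survive extraction, rebind its target and obstruct reverse transcriptase. However, it sits at the 5′ end, where copying finishes, and random hexamers prime throughout the message. An ordinary internal amplicon should therefore be unaffected.

We might also worry that the tag captures free large subunits along with complete ribosomes. It will, but magnesium and mild digitonin lysis favour keeping ribosomes together, and the subunit blots, COX2 and ND1 should expose any general shift. Mitochondrial DNA is covered by DNase and the no-RT controls, while untagged cells show how much RNA simply sticks to the beads. Poor delivery or toxicity should appear in the labelling and viability results.

So I would make one addition before going ahead. Save an aliquot of each cleared mitochondrial lysate before adding beads, and run it through the same extraction and qPCR. We then divide COX1/16S in the eluate by COX1/16S in its input, and compare that ratio with scrambled. I can't predict whether COX1 abundance will actually shift, but I am confident that without the input we risk reporting a change in transcript level as a change in loading.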